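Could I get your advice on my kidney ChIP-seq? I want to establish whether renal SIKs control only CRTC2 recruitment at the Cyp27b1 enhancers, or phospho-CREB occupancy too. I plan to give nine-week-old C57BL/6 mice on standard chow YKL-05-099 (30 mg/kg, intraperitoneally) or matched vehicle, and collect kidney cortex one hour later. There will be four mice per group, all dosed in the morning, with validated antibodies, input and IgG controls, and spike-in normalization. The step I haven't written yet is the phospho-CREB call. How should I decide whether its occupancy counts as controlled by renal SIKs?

The natural rule would be to call phospho-CREB controlled by SIKs if its normalized enhancer signal rises reproducibly over vehicle. That is mechanistically possible. SIK inhibition releases CRTC2 without needing to phosphorylate CREB, but CRTC2 can stabilize CREB on DNA, so greater phospho-CREB occupancy could follow within the same tubule cell.

The measurement itself looks adequate. Matched vehicle and morning dosing cover injection stress and daily rhythms, while the spike-in protects against normalizing away a widespread increase. One hour is reasonable for a phosphorylation-driven response, and CRTC2 recruitment will show whether the drug acted. Four mice per group can reveal a large change, although a nonsignificant result with a wide interval would not establish independence.

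The difficulty that remains is the word renal. An intraperitoneal inhibitor reaches bone and other tissues, and YKL-05-099 also inhibits kinases besides SIKs. Your mice have intact parathyroids, and any drug-induced disturbance of calcium, phosphate or secretion could change PTH within minutes. PTH activates PKA in the proximal tubule, which both phosphorylates CREB and inhibits SIKs. A hormonal response could therefore increase both of your signals at precisely these enhancers, with every ChIP control looking perfect. I cannot say that PTH will rise, but the design leaves that risk open, and a normal terminal value could miss an earlier pulse.

I would keep the mouse experiment, test predefined enhancers with each animal as the replicate, and describe an increase there as responsive to systemic YKL-05-099. Reserve "controlled by renal SIKs" for an increase that also appears by ChIP-qPCR in freshly isolated cortical tubules, where circulating hormones cannot respond, using both your compound and a structurally unrelated SIK inhibitor. If CRTC2 rises in the mice while the phospho-CREB interval excludes a meaningful change, report selective CRTC2 recruitment at one hour and skip the tubules. I am quite sure that a positive result from the injections alone would not justify the renal attribution.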